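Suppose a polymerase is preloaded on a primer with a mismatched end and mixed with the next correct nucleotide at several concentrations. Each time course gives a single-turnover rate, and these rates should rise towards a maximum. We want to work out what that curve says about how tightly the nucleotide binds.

Product data give k = kmax[N]/(Km + [N]). Equilibrium binding gives occupancy = [N]/(Kd,net + [N]). For binding followed by closure, Kd,net = Kd,ground/(1 + Kclose), where Kclose is the closed-to-open ratio.

The midpoints coincide if rate is proportional to equilibrium occupancy. A hyperbola and rapid release usually justify that assumption. Yet labelled, exonuclease-deficient T7 polymerase shows both when adding dTTP after T:T, and its Km exceeds the dideoxy-primer net Kd more than tenfold.

Factor that ratio:

Km/Kd,dideoxy = (Km/Kd,normal) × (Kd,normal/Kd,dideoxy).

For T7, the last factor is probably about three, leaving four to five. Neither measured midpoint determines Kd,normal.

So test the assumption with a fluorescence titration on dideoxy DNA, holding label, buffer, free Mg2+ and temperature constant. Go from Km/50 or lower to a plateau, correcting for inner filtering. Midpoints within roughly twofold support Km ≈ Kd,net. Otherwise, check release by normal-primer stopped-flow, and fit those traces jointly with product formation for a model-dependent Kd. With rates alone, report only Km.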